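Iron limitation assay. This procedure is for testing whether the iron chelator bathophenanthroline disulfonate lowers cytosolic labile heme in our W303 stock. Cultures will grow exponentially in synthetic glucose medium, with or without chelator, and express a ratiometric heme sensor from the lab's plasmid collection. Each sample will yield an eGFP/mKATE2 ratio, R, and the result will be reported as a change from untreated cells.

1. Read both HS1-M7A and HS1 untreated on two days. M7A's familiar 20-60% occupancy reflects defective HAP1. W303 has functional Hap1, which often leaves M7A nearly empty without heme deficiency, though sometimes at 40%.
2. Calculate occupancy, (R − R_empty)/(R_full − R_empty), using succinylacetone-depleted cells and digitonin-permeabilized, hemin-saturated cells, because raw ratios hide the limits.
3. Keep M7A if it clears both limits beyond noise, since it can then report decreases.
4. If M7A is empty and HS1 well loaded, try HS1. Its advantage is only inferred, so adopt it once it responds to partial succinylacetone depletion.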